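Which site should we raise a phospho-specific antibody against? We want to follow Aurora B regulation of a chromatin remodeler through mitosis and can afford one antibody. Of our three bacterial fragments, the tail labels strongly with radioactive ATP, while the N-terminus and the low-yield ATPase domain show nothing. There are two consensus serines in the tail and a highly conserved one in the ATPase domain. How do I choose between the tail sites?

**Best answer:** A bacterial fragment can test negative even when a shorter piece of it labels efficiently, possibly because the longer one misfolds. You therefore still have three candidates. Before buying, express about 120 residues around the ATPase serine, cutting in loops, and assay this beside its parent with Aurora B, INCENP and a kinase-dead control. How often this uncovers sites is unknown. If it labels, keep that serine in contention however bright the tail is. Truncation can expose buried residues, so choose your antigen after alanine substitution and mass spectrometry of native mitotic protein.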